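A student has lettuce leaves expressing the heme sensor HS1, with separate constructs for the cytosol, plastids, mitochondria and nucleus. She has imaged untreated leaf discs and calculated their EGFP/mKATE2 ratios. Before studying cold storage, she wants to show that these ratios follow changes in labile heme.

**1. Most people would first soak the discs in hemin. Will that work?**

Without surfactant, even the cytosol may show nothing, probably because little hemin enters.

**2. What should she use instead?**

She should treat separate discs for a day with 5-aminolevulinic acid (0.5–2 mM, in darkness) to boost heme synthesis, or gabaculine (125–500 µM) to inhibit it.

**3. What would success look like?**

The precursor lowers cytosolic, plastid and mitochondrial ratios, while gabaculine raises them. Nuclei barely respond. Findings differ between labs, so she should check this in lettuce against mocks.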